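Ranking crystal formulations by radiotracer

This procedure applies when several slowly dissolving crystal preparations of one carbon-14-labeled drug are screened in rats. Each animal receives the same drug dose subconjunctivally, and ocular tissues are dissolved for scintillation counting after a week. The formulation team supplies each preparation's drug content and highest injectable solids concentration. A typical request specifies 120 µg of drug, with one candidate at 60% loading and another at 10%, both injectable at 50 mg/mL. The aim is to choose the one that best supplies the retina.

1. Calculate each candidate's smallest volume as dose/(loading fraction × maximum solids concentration). Here the answers are 4 µL and 24 µL. Work as near these as you reproducibly can. Diluting everything to a convenient 100 µL can cost most of the retinal exposure, possibly because wider spread increases removal by conjunctival vessels and lymphatics more than it helps scleral uptake.

2. Count samples dispensed through the actual needle. At a few microliters, sedimentation and dead space can noticeably change the dose.

3. Use a posterior site for retinal delivery, or an anterior one for corneal delivery, and record leakage. Both position and lost dose affect tissue counts.

4. Include one candidate at two volumes, such as 4 and 100 µL, with drug and excipient masses unchanged. Varying saline alone isolates the effect of volume, which could otherwise be mistaken for a difference between formulations. This check also matters because the effect rests on little evidence, with no known scaling law.

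5. Size groups using n ≈ 1 + 16(s/ln R)², which gives 80% power at two-sided 5% significance. Here s is the pilot standard deviation of natural-log concentrations and R is the fold difference. For volumes 20- to 100-fold apart, tentatively allow 3- to 20-fold in favor of the smaller. Taking s = 0.9 and R = 3 gives 12 rats.

6. Choose specific activity and counting time to quantify the most dilute group, allowing extra sensitivity for larger species. Resolve parent drug and active metabolites chromatographically, because counts include inactive products too.

7. For melanin binders, use pigmented rats and peel the retina from the pigment epithelium and choroid. Those layers can have tenfold higher levels and contaminate the result.

8. Count injection sites early and late. Label missing immediately suggests reflux or underdosing, while more rapid disappearance supports the still unconfirmed clearance explanation.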